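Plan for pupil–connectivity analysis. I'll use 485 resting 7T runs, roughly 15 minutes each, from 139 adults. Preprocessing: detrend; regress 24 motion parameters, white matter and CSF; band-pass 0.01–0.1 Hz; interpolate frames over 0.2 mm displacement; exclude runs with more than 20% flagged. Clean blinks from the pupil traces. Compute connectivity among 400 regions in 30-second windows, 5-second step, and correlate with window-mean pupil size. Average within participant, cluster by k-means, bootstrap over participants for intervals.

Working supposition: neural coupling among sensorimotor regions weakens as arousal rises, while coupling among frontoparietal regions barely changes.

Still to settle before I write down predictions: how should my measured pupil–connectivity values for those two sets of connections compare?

I'll trace the signal from neural coupling to the final correlation. It first becomes BOLD, which adds a delay of roughly five seconds and mixes in breathing, vascular changes and motion. The delay is short against 30-second windows and slow arousal drifts, so I lose little there.

Next, regression removes much of the motion and some brain-wide fluctuation, but not all. Drowsiness tends to bring small pupils and larger global fluctuations, which raise correlations widely. That residue would push both sets of connections negative, probably the sensorimotor set more, since it carries those fluctuations strongly. To reverse my ordering, it would have to load preferentially on frontoparietal regions, which seems unlikely. Filtering before interpolation can smear motion spikes, but after motion regression and exclusion of bad runs, I wouldn't expect that to erase a network difference either.

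Then come the windows. Thirty seconds of this frequency band holds only about five or six independent samples, so each connectivity estimate is noisy. That shrinks its correlation with pupil size towards zero without flipping the sign, and averaging over 139 people recovers precision, though not the lost magnitude. Clustering afterwards only groups these values.

Given the supposition, I'd predict modestly negative pupil–connectivity values for sensorimotor connections, and frontoparietal values near zero or slightly negative. I'd write the main prediction as sensorimotor being more negative than frontoparietal, and test that within-participant difference with the planned bootstrap.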